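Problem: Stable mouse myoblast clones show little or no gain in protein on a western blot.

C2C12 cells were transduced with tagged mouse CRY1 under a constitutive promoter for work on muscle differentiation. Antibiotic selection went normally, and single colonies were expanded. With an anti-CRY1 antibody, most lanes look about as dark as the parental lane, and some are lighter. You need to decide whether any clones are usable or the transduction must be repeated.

Blots like this can arise when a repressor shuts down its own supply. Added CRY1 inhibits CLOCK-BMAL1, so the cell makes less native CRY1 and less of the PER proteins that shield CRY1 from degradation. Total protein can settle below parental even with ten times the mRNA and stronger target repression. Never require increased total CRY1, even in a first pass, because you may throw away working clones.

1. Probe for the tag. Advance every clone with a full-length band, however faint.
2. Load equal amounts of lysate from cells grown in the same format, and probe for CRY1. Separate the slower tagged band from the native band, exposing for signals at or below parental. Quantify both bands and their sum. A weaker native band suggests an active transgene.
3. Measure Dbp mRNA in all tag-positive clones, parental cells and, ideally, empty-vector cells. Use a nonglycolytic reference gene, since CRY can repress glycolysis. Calculate ΔCt as target Ct minus reference Ct, then subtract the parental ΔCt to obtain ΔΔCt. Relative expression is 2^(−ΔΔCt), and it should fall.
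4. Blot for PER1 and PER2, which should decrease, and BMAL1, which should increase.
5. Rank clones by repeatable Dbp repression and fit to that pattern, taking cutoffs from the scatter among control replicates. Reject those without tagged protein or a target response. Leave differentiation out of the selection.
6. Where total protein is low, measure total Cry1 mRNA to check for silencing, and check whether the tag could mask the antibody's epitope.
7. Confirm the pattern in independent clones, and report them as having increased CRY1 activity.

Evidence for the protein decrease is limited, and faster degradation remains a proposed explanation. Your myoblasts may behave differently, so accept low protein without demanding it. Repeat the transduction only if too few clones pass the functional checks.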